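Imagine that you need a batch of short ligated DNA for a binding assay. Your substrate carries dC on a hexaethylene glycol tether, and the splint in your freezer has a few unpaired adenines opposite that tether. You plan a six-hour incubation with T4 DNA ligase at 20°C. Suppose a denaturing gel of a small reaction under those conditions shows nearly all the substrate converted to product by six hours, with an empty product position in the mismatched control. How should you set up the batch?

Keep your splint, and make the batch under the same conditions. Some of you will hesitate over the adenines, and it is worth remembering when that worry applies. A long unpaired run of them opposite this tether can nearly abolish ligation. With six, you should expect roughly 10 to 40 times less product than with six thymidines. That is why we normally choose two thymidines when drawing a new splint. Short adenine spacers can do well, though, and two adenines nearly catch up with two thymidines by six hours.

Now think about what your gel tells you. The purpose of changing the spacer would be to recover lost yield, and you have almost none to recover. The reaction is nearly complete within the time you intended to allow, and the control tells you that the mismatch is rejected. A new oligo would cost money and several days for essentially the same amount of product.

So hold the strand, ligase and ATP concentrations constant, increase the volume, and incubate for six hours with the splint you already own.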